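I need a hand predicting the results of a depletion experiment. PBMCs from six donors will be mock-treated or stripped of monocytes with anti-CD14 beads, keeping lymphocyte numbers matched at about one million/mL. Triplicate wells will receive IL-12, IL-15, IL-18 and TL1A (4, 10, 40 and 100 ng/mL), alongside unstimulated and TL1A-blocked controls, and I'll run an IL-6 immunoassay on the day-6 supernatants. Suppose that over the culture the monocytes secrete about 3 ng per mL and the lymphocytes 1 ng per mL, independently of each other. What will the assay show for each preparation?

The immunoassay measures accumulated IL-6, meaning secretion minus removal. Monocytes can internalise IL-6 through its receptor, but their capacity is small here. Roughly 200,000 monocytes per mL, each with about a thousand receptors recycling every few hours, would remove at most around 10^10 molecules in six days, and fewer at partial occupancy. Your 4 ng represents about 10^11 molecules, so the loss should be comparable to assay variation.

With lymphocyte numbers matched, the independent contributions add. Expect **about 4 ng/mL in mock-treated PBMCs and about 1 ng/mL after CD14 depletion**, a fall of roughly 75% that reflects the missing monocyte secretion.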